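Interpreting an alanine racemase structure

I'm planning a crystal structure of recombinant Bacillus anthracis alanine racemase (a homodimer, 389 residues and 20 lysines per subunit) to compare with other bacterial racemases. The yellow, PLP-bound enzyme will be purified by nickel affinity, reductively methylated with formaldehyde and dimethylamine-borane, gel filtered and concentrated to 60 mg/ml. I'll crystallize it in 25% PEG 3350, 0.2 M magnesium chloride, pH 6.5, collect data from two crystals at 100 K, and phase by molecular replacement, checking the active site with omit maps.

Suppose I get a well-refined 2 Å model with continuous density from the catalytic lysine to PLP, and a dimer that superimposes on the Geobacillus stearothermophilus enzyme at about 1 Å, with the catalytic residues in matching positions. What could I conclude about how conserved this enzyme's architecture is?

Let's follow one dimer through the preparation. It leaves the nickel column folded, with PLP attached to each catalytic lysine, and then spends hours in formaldehyde and borane. Its exposed amines pick up methyl groups, becoming slightly bulkier while generally keeping their positive charge. Gel filtration removes the reagents and any aggregates, and the dimer then packs into a lattice and is frozen.

Could methylation have changed the architecture we want to compare? Most of those 20 lysines will face solvent, where methyl groups affect side-chain contacts and crystal packing but rarely the backbone. To mislead us, the treatment would have to rearrange a domain or the extensive dimer interface, and do so in a way that happened to match another species' enzyme to 1 Å. Damage would be far more likely to spoil that resemblance than create it. Molecular replacement is also unlikely to impose it, given good refinement at 2 Å and clear omit maps.

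Now let's look at the catalytic lysine. While it is tied up in the Schiff base with PLP, it is largely protected from formaldehyde, and continuous omit density shows that it kept its cofactor. The borane could conceivably reduce that linkage, which would also give continuous density. Retained yellow colour would argue against extensive reduction, but even a reduced linkage would mean only a small local change in geometry. It would matter for claims about activity or bond chemistry, and hardly at all for this comparison.

So we can conclude that the B. anthracis enzyme closely shares the Geobacillus architecture, including the PLP-binding barrel, the C-terminal domain, the head-to-tail dimer and the catalytic arrangement built from both subunits. We should report the methylation and be cautious about individual surface lysine contacts. These two organisms are fairly close relatives, so extending the claim across bacteria needs the other superpositions you plan.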